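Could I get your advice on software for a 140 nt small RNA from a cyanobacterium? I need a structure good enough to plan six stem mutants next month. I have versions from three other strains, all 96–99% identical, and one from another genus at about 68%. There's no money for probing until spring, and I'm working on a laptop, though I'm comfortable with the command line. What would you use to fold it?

I would use the ViennaRNA package, with LocARNA to bring in the distant homolog. Both are free, install through Bioconda and handle this length in seconds. Start with RNAfold -p --MEA on your sequence, then repeat with -T set to your growth temperature. The pair probabilities tell you more than the single best drawing. Check the transcript ends first, since extra flanking sequence can change the fold.

The three close strains add little evidence, so the 68% sequence is your useful comparison. Align it with yours using mlocarna, which considers sequence and structure together, and run RNAalifold -p on the result. Look for stems retained by both approaches, particularly where both partners have changed but still pair.

It is also worth an afternoon searching Rfam, which may already have a curated structure, and running BLAST against cyanobacterial genomes. Another five to ten homologs at 60–90% identity would help more than changing programs. If BLAST finds little, try Infernal or look beside the same neighboring genes. R-scape can test covariation in a larger alignment, but would have almost no power with your present five sequences.

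For the mutants, favor stems of at least four pairs with probabilities above about 0.8 and support from the homolog. If the methods disagree, get another opinion from Dynalign in RNAstructure and use the stems that recur. A 3′ hairpin followed by a run of U residues is probably the terminator, and disrupting it can change transcript length and abundance.

I would spend the six constructs on two stems, each with a 5′ side mutant, a 3′ side mutant and the compensatory double. Swap two or three central pairs and refold every design to check for unintended structures. Rescue in the double mutant would give you experimental evidence for the pairing before you can afford probing.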